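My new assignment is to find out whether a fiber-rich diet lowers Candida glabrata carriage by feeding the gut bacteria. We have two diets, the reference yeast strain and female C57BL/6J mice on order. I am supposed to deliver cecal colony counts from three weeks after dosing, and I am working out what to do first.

These counts arise from yeast surviving among bacteria, so antibiotics could erase the effect I'm seeking. Untreated, chow-fed mice can retain about 10³ CFU/g for three weeks, though that is one facility's experience. Elsewhere clearance can take only days, for reasons unknown.

I'll first pilot both diets with plain water, one 10⁸-cell gavage and separately caged saline controls. I'll plate serial stools and day-21 ceca as undiluted homogenates, detecting 200 CFU/g or better. Unless most mice on the baseline diet plateau and stay positive, I'll have little day-21 carriage for fiber to lower.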